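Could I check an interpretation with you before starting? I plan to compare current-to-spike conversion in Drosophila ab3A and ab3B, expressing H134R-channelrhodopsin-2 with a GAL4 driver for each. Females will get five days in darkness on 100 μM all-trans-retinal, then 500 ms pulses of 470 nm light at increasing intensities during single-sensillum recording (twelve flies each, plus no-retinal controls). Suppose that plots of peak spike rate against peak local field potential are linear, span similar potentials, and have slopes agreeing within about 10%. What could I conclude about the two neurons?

The comparison depends on what each axis measures. The local field potential approximately reports current flowing through the sensillum circuit, and spike rate reports the neuron's output. Because ab3A and ab3B share a sensillum, their currents pass through largely the same extracellular resistance, making their field potentials reasonably comparable.

The two drivers may well produce different amounts of channelrhodopsin, and retinal loading may also differ. That would alter the current produced by a given light intensity, but light intensity is not on either axis. More functional channel moves a neuron further along its curve without changing the slope. Expression would matter if it confined one neuron to threshold or drove it into saturation, and linear plots spanning similar potentials argue against both.

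Blue light can also produce electrode artefacts, heating or endogenous responses. These would need to be an appreciable fraction of the signal to distort the slopes. Brief pulses should cause little heating, and the no-retinal flies will reveal light responses that do not depend on functional channelrhodopsin. Retinal and its solvent are supplied equally to both test groups, with no evident reason to affect one neuron selectively.

A subtler possibility is that channels in the soma or axon drive spikes while contributing less to the field potential than dendritic channels do. However, the same protein is expressed in two closely related neurons. To create a false match, its distribution would have to differ by just enough to cancel a real difference in gain, which is possible but unlikely.

The reasonable conclusion is that ab3A and ab3B convert additional light-evoked current, as reported by the field potential, into peak firing with similar gain, within about 10% over the tested range. Equal channelrhodopsin expression is not required. The slopes alone do not establish equal thresholds, adaptation or odour sensitivity.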